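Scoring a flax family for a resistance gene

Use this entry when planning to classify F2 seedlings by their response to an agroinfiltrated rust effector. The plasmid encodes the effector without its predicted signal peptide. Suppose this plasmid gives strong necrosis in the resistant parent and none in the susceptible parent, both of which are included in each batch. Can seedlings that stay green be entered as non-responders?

1. Use the existing plasmid. The choice of N-terminus matters when an unproven rust candidate gives no response, because a real effector can fail in flax either after signal peptide removal or at full length. This exact construct causes strong necrosis in the resistant parent, so its product has the residues required for recognition and reaches an effective level in flax.

2. Prepare one Agrobacterium suspension at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone. A shared suspension gives all plants the same construct at the same density.

3. Infiltrate the seedlings and both parents in the same session. The parents supply the positive and negative standards for that batch.

4. Read the leaves after 8–10 days, which allows necrosis to develop. Compare each seedling with the parents, since the plant is what varies in this test.

5. Enter necrotic seedlings as responders and green seedlings as non-responders, and use those counts to calculate the segregation ratio.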